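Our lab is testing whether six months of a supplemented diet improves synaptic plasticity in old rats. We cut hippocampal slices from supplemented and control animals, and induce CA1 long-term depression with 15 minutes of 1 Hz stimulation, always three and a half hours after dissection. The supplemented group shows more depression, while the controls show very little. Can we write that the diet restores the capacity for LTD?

Not yet. Slices can need hours before this LTD is fully expressible, and old tissue is particularly slow. At three and a half hours, your controls are probably still on the rising part of that curve. A diet that merely sped up the rise would look as though it restored capacity, despite your matched timing.

Record a time course for both diets, using a fresh slice for each train and covering about three to eight hours after dissection. Calculate LTD as 100 × (1 − slope at 30–40 minutes after the train / baseline slope), and plot it against time. Then compare the diets where both curves are flat, probably with trains at 5–7 hours, keeping times balanced. Test the diet-by-time interaction with slices nested within rats.

An advantage that remains on the plateau supports greater capacity. If the controls catch up, the diet more likely changed how soon LTD appears. The suggested window comes from limited work on aging, and diet effects on it are uncertain. Report early and late results separately, since either might matter in the animal.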